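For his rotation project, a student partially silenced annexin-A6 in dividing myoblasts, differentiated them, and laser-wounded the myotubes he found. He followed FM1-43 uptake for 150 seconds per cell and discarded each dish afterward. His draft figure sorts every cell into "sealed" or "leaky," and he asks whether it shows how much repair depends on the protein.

The figure may understate that dependence. With some protein remaining, about half of such brief traces can fit neither label. He should repeat the experiment on gridded glass, numbering each myotube before wounding and looking for it an hour later. The main comparison becomes the share of all wounded cells lost in knockdown versus scrambled cultures. He should also delay transduction until about eight hours into differentiation, as annexin depletion can stop fusion. This approach has mixed support across labs, so he must confirm that unwounded cells remain and dead ones detach.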